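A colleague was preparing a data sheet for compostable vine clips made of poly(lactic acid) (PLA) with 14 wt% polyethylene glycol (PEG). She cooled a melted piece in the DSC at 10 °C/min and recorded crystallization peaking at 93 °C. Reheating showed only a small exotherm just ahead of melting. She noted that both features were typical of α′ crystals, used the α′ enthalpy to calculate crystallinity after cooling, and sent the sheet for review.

Recalculate with the α enthalpy. The rule that α′ forms below 100 °C belongs to neat PLA, and this much PEG lets α grow in that range. The exotherm does indicate α′ converting to α, but a little α′ can accumulate during reheating without a cold-crystallization peak. It need not have existed in the cooled piece.

Integrate the cooling signal from the melt against the liquid heat capacity baseline, and divide by the actual PLA mass fraction to obtain H(T). Report the maximum of H(T)/Δhα(T), where Δhα(T) = 45.7 + 0.74T − 0.0011T² J/g and T is in °C. The α′ enthalpy is 24.8 J/g smaller, so the submitted figure is probably about 1.3 times too high.

If the sheet also covers reheating, keep the α fraction fixed and count only the gain before the exotherm as α′.

Label these assignments as assumptions, because direct evidence covers only one formulation and cooling rate. An X-ray pattern of a piece cooled identically, and never reheated, would settle the matter.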